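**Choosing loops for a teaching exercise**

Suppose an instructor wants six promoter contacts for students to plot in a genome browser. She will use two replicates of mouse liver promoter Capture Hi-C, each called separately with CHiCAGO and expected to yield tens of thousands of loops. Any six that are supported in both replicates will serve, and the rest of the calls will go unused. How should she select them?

Loops called in separate promoter Capture Hi-C replicates often fall on neighbouring fragments, even when both libraries are good. Requiring the identical fragment pair therefore discards many supported contacts. This matters when the aim is to measure reproducibility or assemble a reasonably complete catalogue. For those jobs, analysts match calls for the same bait within a window, beginning at 20 kb. Because results differ between labs, they check the gain against shuffled calls from their own data before adopting it.

The instructor, however, needs any six contacts, and a missed loop costs her nothing. CHiCAGO's exact agreement is typically around one fifth, which would leave thousands to choose from. Even a far lower rate would be ample. Whether the nearby calls are the same loops or chance neighbours has no bearing on her choice, so ordinary intersection is the right procedure.

1. Confirm that the two call sets use the same genome assembly, restriction map and bait definitions.
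2. Apply the same score threshold to each.
3. Identify every call by its bait ID and other-end fragment ID.
4. Retain the pairs that occur in both sets, and count them to confirm that there are enough.
5. Rank them by the lower of their two scores, so that the leading candidates are strong in both replicates.
6. View those candidates in the browser and choose six with clear profiles.

The handout should describe them as selected contacts called on the same fragment in both replicates. It needs no overlap percentage, since the exercise makes no claim about library quality or the total number of liver loops.

A wider window would only enlarge a pool that is already much bigger than the class requires. She should take the exact intersection and pick her six from the top.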